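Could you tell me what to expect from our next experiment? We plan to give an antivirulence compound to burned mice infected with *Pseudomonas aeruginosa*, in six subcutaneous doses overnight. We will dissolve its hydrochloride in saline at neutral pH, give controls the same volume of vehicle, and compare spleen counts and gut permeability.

Repeated vehicle injections as the sole baseline do invite a question, since a reference with its own activity can hide an effect. In microscopy, a supposedly force-free tension sensor can read higher than the working one, making real tension appear negative.

For that to happen here, the carrier would need an active ingredient. DMSO/PEG400 has two: it inhibits *Pseudomonas* and can reduce organ counts and inflammation from a distant site, masking benefits that matched controls cannot recover.

Your carrier is just saline, the very reference against which other vehicles are judged, and both groups get equal fluid. If the compound protects, expect lower counts or less leakage, with no solvent hiding the difference. Run the two groups as planned.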